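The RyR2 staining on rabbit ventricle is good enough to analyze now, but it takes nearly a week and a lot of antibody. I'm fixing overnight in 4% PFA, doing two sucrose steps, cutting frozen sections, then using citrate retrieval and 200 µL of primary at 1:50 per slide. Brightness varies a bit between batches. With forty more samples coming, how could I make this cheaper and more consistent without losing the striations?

Cut the antibody volume first, then titrate, and leave the fixation alone if these samples must be compared with those already done.

- Ring each section with a hydrophobic pen and use 40 to 50 µL in a humid chamber, which saves about fourfold.
- Test 1:50, 1:100, 1:200 and 1:400 overnight at 4 °C on adjacent sections. Choose the most dilute that preserves striation contrast. If 1:200 works at 50 µL, forty sections need only 10 µL of stock.
- Standardize retrieval, a likely source of the variation. Use a water bath at 95 °C with your current duration and fixed cooling time, and keep fixation hours constant too.
- Try going straight into 30% sucrose until the tissue sinks, checking one spare piece for freezing holes.
- Bank sections at minus 80 °C and stain in two or three large runs, using one antibody lot and mixing experimental groups within each.

Include a section from one reference block in every run and keep imaging settings fixed, so you can identify batch shifts.

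For a separate study, try fixing 2 to 3 mm pieces in 2% PFA for one to two hours. This often makes retrieval unnecessary and can bring the process down to about three days. If you need an overnight fix, 3% glyoxal in PBS may also mask epitopes less. Leave out the usual acetic acid and ethanol, which can weaken staining in heart. This is a mouse recipe and may not carry over to rabbit RyR2, so with either fixative, confirm the striations side by side before switching.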